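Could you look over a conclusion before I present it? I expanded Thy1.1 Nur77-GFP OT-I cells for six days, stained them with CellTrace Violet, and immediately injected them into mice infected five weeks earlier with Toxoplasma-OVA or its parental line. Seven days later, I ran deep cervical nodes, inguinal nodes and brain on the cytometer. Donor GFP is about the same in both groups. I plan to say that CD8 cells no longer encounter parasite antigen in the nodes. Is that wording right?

What catches my eye is that you measured GFP in cultured cells a full week after transfer. Under those conditions, the reporter can look the same in both infections while antigen raises the share of extensively divided cells severalfold. Nobody has established why, but your violet channel should decide this question.

Gate on Thy1.1, since selecting violet-bright cells would discard the responders. Use unstained host CD8 cells to define complete dye loss. In every sample, divide the number of donors in that gate by total donors and multiply by 100. For each node type, subtract the parental group's mean from the OVA group's mean. If that difference stays positive across repeats, with experiment as a block, report antigen-dependent stimulation. As a check, dye-negative donors should accumulate in the brain only with OVA.

Keep the parental mice as your baseline, because inguinal nodes can match cervical ones even when parasite DNA is scarce outside the brain. Divided cells also travel, so add an earlier harvest before naming the site of recognition.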